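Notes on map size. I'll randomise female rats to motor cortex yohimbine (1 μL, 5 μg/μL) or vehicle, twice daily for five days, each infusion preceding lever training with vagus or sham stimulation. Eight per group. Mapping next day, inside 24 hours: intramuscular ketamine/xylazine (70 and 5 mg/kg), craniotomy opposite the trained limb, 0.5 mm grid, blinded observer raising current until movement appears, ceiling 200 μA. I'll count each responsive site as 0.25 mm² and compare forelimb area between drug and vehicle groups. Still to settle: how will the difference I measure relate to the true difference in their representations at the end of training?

Let's write each measured area as the true representation plus whatever anaesthesia and sampling do to it. When we subtract the groups, shared errors largely cancel, so we need to look for one that follows treatment.

Xylazine is the obvious candidate. Both groups get the same dose, but it is an α2 agonist, and only one group has had those receptors blocked ten times. Leftover yohimbine or receptor upregulation could make the same anaesthetic act differently. How much differently? Each infusion is roughly 0.02 mg/kg in a 250 g rat, far below the roughly 1 mg/kg used to reverse xylazine, and it has overnight to clear. Xylazine's sedation also arises largely in the brainstem, away from our infusion, so a substantial difference in anaesthetic depth is unlikely.

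Local receptor changes could still nudge cortical thresholds. But we raise the current at each site until movement appears, and forelimb sites commonly respond at tens of microamps against our ceiling of 200. A site moving from 60 to 80 μA still counts as 0.25 mm². We might gain or lose a few marginal sites, but a large area error needs a large threshold shift, which we have little reason to expect. We can check by comparing thresholds and anaesthetic top-ups, especially between the two sham groups.

Then we have the delay. If training-related changes faded overnight, we would underestimate the difference, even with identical timing. However, this kind of reorganisation persists for days or longer, so little should be lost within 24 hours.

We should therefore expect the measured difference to approximate the true end-of-training difference in both direction and size, with no correction needed. We make the comparison within each stimulation condition, remembering that the grid blurs borders and will poorly resolve differences of only a site or two.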